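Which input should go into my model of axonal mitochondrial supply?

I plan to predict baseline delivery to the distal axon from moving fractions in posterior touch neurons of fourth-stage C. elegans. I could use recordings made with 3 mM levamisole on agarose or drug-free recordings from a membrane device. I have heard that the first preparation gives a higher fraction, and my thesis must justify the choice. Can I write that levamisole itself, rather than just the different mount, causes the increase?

Yes. In those neurons at that stage, 3 mM levamisole roughly doubles the moving fraction, including when treated and untreated worms share the same mount. Name the drug as the cause, leaving open how it acts. If predicted delivery scales with that fraction, the treated input would roughly double it, all else being equal.

Describe your prediction as applying to restrained animals, whose mitochondria might move less than those of free worms. Build the model on per-animal moving/total values from drug-free recordings with matched pressure, axonal region and movement threshold.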